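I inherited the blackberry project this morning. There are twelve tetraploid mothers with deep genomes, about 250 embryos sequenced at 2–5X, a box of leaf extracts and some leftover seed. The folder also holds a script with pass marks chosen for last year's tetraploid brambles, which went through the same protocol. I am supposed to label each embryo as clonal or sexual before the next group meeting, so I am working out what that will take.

Background mismatch in shallow sequencing can depend on the genotype itself. A mother might score ten or more points below her relatives against her own genome, despite identical ploidy, depth and kit. Last year's pass marks would then have me calling her clones outcrossed. There is little evidence on how common that is, so I need to check all twelve.

Could I just thin their deep reads? That would leave out differences between libraries. I'll make three new libraries from each extract and run them at embryo depth, with known clonal and sexual controls.

Then I'll score homozygous and heterozygous matches separately and plot the replicates mother by mother. Those that agree can share fifth-percentile regression cutoffs, while any low group gets its own. Where I lack known clones, I'll lower the heterozygous cutoff by the fifth-percentile gap between ordinary replicates and clones. Embryos passing both cutoffs will be probable clones.

If a whole family fails before its replicates arrive, I'll present it as unclassified. The leftover seed can go for flow cytometry, since even recalibrated calls may miss clones.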